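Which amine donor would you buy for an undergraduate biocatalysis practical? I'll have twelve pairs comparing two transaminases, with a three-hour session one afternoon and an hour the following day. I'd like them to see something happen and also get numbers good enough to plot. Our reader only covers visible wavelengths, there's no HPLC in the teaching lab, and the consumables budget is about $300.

I'd buy 2-(4-nitrophenyl)ethylamine hydrochloride and clear adhesive PCR film. The donor gives an obvious red color on transamination, and a few grams should cover the class well within budget. The product precipitates and reads poorly in suspension, but shaking the sealed plate upside down collects it on the film as a transparent, measurable layer.

1. Rehearse with both enzymes to confirm that they accept the substrates and find a loading that colors in 20 to 40 minutes. Check your film for leaks and linearity.
2. Give each pair 200 µL reactions containing 10 mM donor, 1 mM pyruvate and 20 µM PLP in 50 mM HEPES, pH 7.5.
3. Have them run four twofold dilutions of each enzyme in duplicate, with no-enzyme and no-acceptor controls. Include 0.1 to 1.0 mM pyruvate standards with 0.15 mg/mL enzyme.
4. Stagger the starts, with four pairs per plate. Seal, read a baseline and shake film side down at 37 °C and 600 rpm. Every ten minutes for an hour, read upright at 440 nm, averaging nine positions per well. Never replace the film, since it holds the signal.
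5. Shake inverted for about 24 hours to complete the standards, and use the second session for final readings, photographs and plotting product against time.

If you need kinetic constants, choose alanine of the appropriate enantiomer with benzaldehyde and measure pyruvate in stopped samples with pyruvate oxidase, peroxidase and a soluble dye, though that will stretch the budget. For a purely visual demonstration, o-xylylenediamine gives a dramatic black precipitate.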